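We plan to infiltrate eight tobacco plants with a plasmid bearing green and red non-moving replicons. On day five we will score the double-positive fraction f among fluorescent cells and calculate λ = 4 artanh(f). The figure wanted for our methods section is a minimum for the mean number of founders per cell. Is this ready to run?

An even colour split is being taken on trust, and estimates tend to soak up the faults in such assumptions. Fitted isotope effects in microbial cultures, for instance, can drift with label strength, probably because they absorb oxygen exchange that the model omits.

The split may well be uneven here. Linked replicons arrive together, yet one can contribute as little as 13–32% of founders, leaving the estimate up to about half too low. That would spoil a claim about the actual number. However, equal shares give the most double-positive cells for any λ, so imbalance in either direction only puts the truth above the estimate. A minimum remains valid, and the plan can go ahead.

1. Score f as drafted and convert it.
2. Bootstrap whole plants for a lower confidence limit.
3. Report that limit as "at least" so many founders.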